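A neuroscientist might assume that neurons left dark after a labelling injection were never infected. But the vector that switches fluorescence on, when diluted for the hippocampus, can be far too scarce for cerebellar Purkinje cells, probably because their switching requirements differ. In general, one fixed input cannot separate reluctant responders from nonresponders.

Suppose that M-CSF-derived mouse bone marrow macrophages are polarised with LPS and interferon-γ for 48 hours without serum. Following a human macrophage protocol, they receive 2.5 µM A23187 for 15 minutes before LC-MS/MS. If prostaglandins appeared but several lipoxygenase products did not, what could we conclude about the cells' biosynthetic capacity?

This negative would rest on a stimulus calibrated in other cells, and activity too slight to register looks like no activity.

| Neurons | Macrophages |
|---|---|
| Hippocampal dilution | Human ionophore protocol |
| Infected but dark | Capable but undetected |
| "Never infected" | "Pathway absent" |

We could conclude only that this treatment yielded no detectable amount. Declaring the pathways absent might understate capacity.

Neurons need more of the same vector, but more ionophore is not an established remedy. It can trigger these macrophages weakly, while sterile-filtered *Staphylococcus aureus*-conditioned medium can give substantially more COX and 5-, 12- and 15-LOX products, perhaps by prolonging activation. As this varies between laboratories, test it: apply 1% v/v for 3 hours at 37 °C, alongside uninoculated broth and a cell-free blank. Products appearing only with stimulated cells would overturn the negative.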